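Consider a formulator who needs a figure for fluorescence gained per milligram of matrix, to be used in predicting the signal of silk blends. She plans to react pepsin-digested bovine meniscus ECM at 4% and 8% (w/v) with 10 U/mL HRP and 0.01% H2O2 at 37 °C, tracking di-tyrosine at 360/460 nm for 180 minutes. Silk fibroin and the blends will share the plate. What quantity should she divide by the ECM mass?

Write the ECM reading as F(t) = B − L(t) + X(t), where B is the initial fluorescence, L is signal lost and X is signal gained through crosslinking. With both reagents present, this ECM's reading declines for about ten minutes, more steeply with more peroxide, before edging upward.

Subtracting B leaves X − L, which can be negative and would give a negative yield per milligram. A control without peroxide lacks the reaction's loss, so it cannot cancel L.

She must therefore measure ECM alone with both reagents at each concentration. Calling the time of the minimum m,

E(t) = F(t) − F(m) = [X(t) − X(m)] − [L(t) − L(m)].

The early loss cancels, but early crosslinking goes with it and later loss remains. No accuracy comparison with plain subtraction has been made.

Let D = F(0) − F(m). With silk S and blend M zeroed at their first readings, the sum S + E stands D higher than it otherwise would. Thus M may fall short by up to D through a concealed dip alone.

She should divide E(180) by ECM mass, report D beside it, and test each prediction S + E against the measured blend.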